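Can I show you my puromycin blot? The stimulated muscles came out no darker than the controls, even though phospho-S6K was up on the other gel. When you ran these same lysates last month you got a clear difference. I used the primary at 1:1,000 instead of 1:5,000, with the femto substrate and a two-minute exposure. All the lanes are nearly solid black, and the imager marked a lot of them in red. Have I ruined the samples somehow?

Your samples are almost certainly fine. From your description, the blot is saturated: red marks pixels at the detector's limit, so stimulated and control lanes look equally black even if they differ. Five times the primary, femto substrate and a two-minute exposure would easily do that. Last month's result and the phospho-S6K increase are both reassuring.

I would try the following, in order:

1. Reimage the membrane you have. Wash it in TBST three times for 10 minutes, apply standard ECL, and take a series of exposures from about 1 to 60 seconds. Use the longest with no red pixels in the lanes. Adjusting the contrast on the old image cannot recover the lost information.

2. If it still saturates, or you see hollow white bands or brown marks from excess HRP activity, run a fresh gel. Load 15 to 20 µg per lane, return to 1:5,000 primary overnight at 4°C, and use the secondary at about 1:10,000 with standard ECL. This is also the version I would use for a figure, since stripping can remove protein unevenly.

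3. If strong heavy and light chain bands appear near 50 and 25 kDa in mouse muscle, your secondary is probably detecting endogenous IgG. With the 12D10 primary, an IgG2a-specific secondary greatly reduces this. Lysate from a muscle given no puromycin will show how much background remains.

On the new gel, include half and double loads of one sample to check that the signal tracks the amount loaded. Image a Ponceau stain before blocking, then quantify the whole puromycin smear over the same size range in each lane and normalize to total protein.

If an unsaturated blot still shows no difference, check the loading and sample order against last month's records, and repeat with a fresh aliquot if you have one.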